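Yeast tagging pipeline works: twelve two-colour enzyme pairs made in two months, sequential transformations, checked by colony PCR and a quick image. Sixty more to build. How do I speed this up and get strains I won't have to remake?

I'd switch to mating. Make each green fusion once in MATa and each red fusion once in MATα, with different markers, validate them, then cross in a 96-well layout. This saves most when enzymes recur across pairs. Select diploids, sporulate for about five days and recover haploids by tetrad dissection, or by SGA selection if your background has the markers. Diploids are ready in days and will do for a first look, but their untagged alleles can hide defects. If most enzymes appear only once, keep transforming, in parallel batches of 24 or more.

The main protection against remakes is a functional check, because colony PCR, a quick image and growth on YPD can all pass a dead enzyme. Grow each single under conditions that require that enzyme, such as the relevant dropout or carbon source, beside wild type and the deletion. Repeat with every double, since two harmless tags can be damaging together, especially within one complex. For example, C-terminal tags on both Arg2 and Arg5,6 can make cells require arginine. Test even when the tags avoid known binding surfaces, and retest in any mutant background, where different pairs may fail. Plate reader growth curves from washed cells make this cheap, though redundant enzymes need an activity assay or a paralogue deletion. Put your existing twelve through it now, before copying the design sixty times.

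Settle on monomeric fluorophores, such as mNeonGreen and mScarlet-I, with a flexible linker of about ten residues. Weakly dimerising tags can make oligomeric enzymes form convincing false foci. Check each terminus before ordering primers, avoiding buried ends, N-terminal mitochondrial presequences and C-terminal peroxisomal signals. If a fusion fails, try the other end with the native promoter retained, or a longer linker. If only the double fails, change one tag and retest, or image the singles separately. Supplying the pathway's product can restore growth but leaves the defect in place.

For each single, PCR both junctions, confirm loss of the untagged allele, sequence the fusion junction and check for full-length protein by western. Doubles then need only genotyping, the functional growth test, a glycerol patch for petites and an image compared with both parents. Swap colours for any pair showing new foci.

Freeze two independent isolates of everything immediately in 15% glycerol. I'd pilot eight crosses, including two pairs you've already built, then run the rest together.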